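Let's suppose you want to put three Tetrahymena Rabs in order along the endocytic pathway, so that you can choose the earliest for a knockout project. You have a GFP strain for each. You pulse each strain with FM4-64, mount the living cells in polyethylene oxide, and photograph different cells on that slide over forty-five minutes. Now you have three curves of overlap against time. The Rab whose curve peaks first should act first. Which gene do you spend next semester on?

You can't choose yet, because two clocks were running together. While the dye traveled, the slide aged. The longer Tetrahymena lie immobilized, especially in this polymer, the more of them show apparent multivesicular phagosomes loaded with FM4-64. A Rab missing from those bodies loses overlap and looks early. A Rab present on them gains overlap and looks late. Those distortions follow from the arithmetic, but their real size hasn't been established.

So let the chase run in the flask, and make a new mount for each time point. Hide the green. Focus through every cell in red, looking for compartments as big as phagosomes with smaller vesicles within them. Don't confuse them with normal food vacuoles or posterior endosome clumps. Record only cells that have few or none, by a rule you set beforehand, and count the rejects for each strain.

To test your original curves, compare an old mount with a new one at the same time after labeling. A consistent difference points to the mounting. Rebuild the curves from screened cells, and then pick your gene.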